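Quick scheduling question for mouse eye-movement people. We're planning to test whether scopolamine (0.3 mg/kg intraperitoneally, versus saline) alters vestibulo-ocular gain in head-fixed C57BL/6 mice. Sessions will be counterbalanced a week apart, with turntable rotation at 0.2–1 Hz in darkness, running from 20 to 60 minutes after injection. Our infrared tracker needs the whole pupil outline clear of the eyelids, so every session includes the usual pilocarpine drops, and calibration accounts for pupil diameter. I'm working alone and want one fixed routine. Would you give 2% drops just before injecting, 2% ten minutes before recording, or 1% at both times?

The tracker registers the edge of the pupil in an infrared image. For that to become vestibulo-ocular gain, the outline must be visible, its displacement must convert correctly to eye rotation, and both must hold equally under drug and saline.

Could a difference in pupil size distort the conversion? Your calibration accounts for diameter, so that is covered within the calibrated range. Counterbalancing handles order effects, and a week is ample for washout. But calibration cannot recover an outline hidden by the lids, and in darkness you rely on pilocarpine to prevent that.

Will it work in both conditions? Pilocarpine constricts the pupil by activating muscarinic receptors on the iris sphincter. Scopolamine blocks those receptors and reaches the iris after systemic injection. At 0.3 mg/kg, substantial dilation is likely during your recording window, so success with the usual drops says little about the drug sessions. You risk losing those sessions, or retaining only frames where the eye is near the centre, which could bias gain and resemble a drug effect.

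Can timing solve this? Drops given first would not protect the receptors, because scopolamine competes for them as it arrives, and splitting the dose leaves the same competition. A high local concentration might partly overcome the block, but that is uncertain, and heavier dosing risks systemic absorption that opposes the treatment under study. Physostigmine is no dependable escape, since it ultimately needs the same receptors.

I would therefore hold off fixing a schedule and run one pilot in two or three spare mice. Give the full scopolamine dose, apply 2% drops ten minutes before recording as the option freshest at the start, and track in darkness through minute 60 at your largest rotation amplitude. If the outline stays clear and within the calibrated range throughout, adopt that routine for both conditions. If it does not, which I think more likely, stop adjusting the drops and use a pupil-independent method, such as a small eye-mounted magnet and sensor, for every session.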